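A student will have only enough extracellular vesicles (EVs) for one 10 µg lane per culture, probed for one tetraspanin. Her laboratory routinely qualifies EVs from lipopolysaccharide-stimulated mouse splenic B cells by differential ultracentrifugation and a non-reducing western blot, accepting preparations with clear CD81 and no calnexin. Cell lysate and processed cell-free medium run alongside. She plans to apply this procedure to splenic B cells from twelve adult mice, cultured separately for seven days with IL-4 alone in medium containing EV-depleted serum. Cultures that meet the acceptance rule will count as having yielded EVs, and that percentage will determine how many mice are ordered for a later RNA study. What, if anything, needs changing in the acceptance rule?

The rule was established on lipopolysaccharide-stimulated B cells, which enlarge, divide and release abundant vesicles. It works there because 10 µg of pellet contains enough CD81 to give a clear band. The new use additionally requires that a missing band mean a culture failed to yield EVs.

Serum-derived signal is covered by the processed cell-free medium, and non-reducing conditions suit CD81 detection. One lane can also serve both markers, since CD81 and calnexin are well separated in size. Seven days in IL-4 alone may bring considerable cell death, but rejecting calnexin-positive material remains appropriate, because cellular debris would compromise the RNA study too.

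The positive marker is less secure. IL-4 alone supports survival without reproducing the activation caused by lipopolysaccharide. Resting mouse B cells carry relatively little CD81, and both its expression and its loading into vesicles can depend on activation. Equal protein loading does not compensate, since with lower secretion more of the 10 µg may be residual serum protein. Genuine EVs could therefore give a faint or absent band.

The existing controls would not resolve this. A positive lysate shows that the cells contain CD81 and the antibody works, but not that the vesicles carry enough to detect. Twelve mice would share the same bias, and no material would remain for a second attempt. The resulting percentage could reflect marker suitability and substantially inflate the animal order. Simply substituting CD9 or CD63 would exchange one untested assumption for another.

The CD81 requirement should therefore be validated before the twelve cultures are scored. A pooled pilot preparation from seven-day IL-4 cultures should be used to compare CD81, CD63 and CD9 at 10 µg against processed medium, with vesicles confirmed independently by electron microscopy. The acceptance rule should then use whichever tetraspanin is clearly detected, retaining the calnexin exclusion. If none is, this blot should not determine the number of mice.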